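When you transfer TCR-transgenic CD4 T cells to measure gut-homing receptors, the number transferred can change the early result. In mice given intraperitoneal ovalbumin (300 μg) plus poly(I:C) (100 μg), transferring 50,000 or 200,000 naive OT-II cells gives a higher α4β7+ donor fraction in mesenteric nodes on day 3 than transferring 5,000. If you use only a standard large transfer, you will credit the immunization with a percentage that partly reflects your cell dose.

The cause is unknown. The difference concerns receptor expression, and whether it changes entry into the gut, or which dose best resembles a natural response, is not established.

By day 5, the α4β7+ fractions are similar across doses, so validating your dose on that day misses the effect. A standard transfer of 50,000–200,000 cells remains appropriate in this system for day 5 α4β7 measurements, and both ends of that range yield similar cell numbers by then. It also suits CXCR5+ and CXCR5+α4β7+ frequencies in nodes on days 3 and 5, which show no detectable dose dependence.

Simply transferring fewer cells has a cost. A 5,000-cell transfer leaves too few donor cells in blood to phenotype on day 3 and lowers recovery on day 5. Dropping from 200,000 to 50,000 does not avoid the early rise. If you need early circulating cells, keep the large transfer and compare doses in the nodes. That comparison measures the effect in nodes only, so do not use it to correct blood or lymph percentages.

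With another receptor, antigen dose, adjuvant or route, first compare your usual transfer with 5,000 cells, staining mesenteric node donor cells for α4β7 on each planned readout day, especially the earliest. Keep your usual dose for that day's node measurement if the confidence interval excludes a difference large enough to matter. Otherwise, include the low-dose control described below.

With OT-II cells and this immunization, expect the effect and build the control in. One way to map it is to transfer 5,000, 50,000 and 200,000 cells and sample nodes on days 3 and 5. Whenever you measure early α4β7 after a large transfer, include an identically immunized 5,000-cell group and collect its nodes on the same day. Subtract the low-dose α4β7+ percentage from the high-dose percentage, and report that difference with its confidence interval and both transfer sizes.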